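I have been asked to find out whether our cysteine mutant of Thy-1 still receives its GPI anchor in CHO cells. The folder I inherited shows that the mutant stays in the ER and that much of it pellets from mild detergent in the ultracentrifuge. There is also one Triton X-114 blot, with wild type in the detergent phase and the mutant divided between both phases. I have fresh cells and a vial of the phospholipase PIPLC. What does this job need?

That pelleting suggests aggregates, which probably hide the lipid, so my aqueous band could well be anchored. I should unfold the whole lysate before separating anything, using 3 M guanidine hydrochloride for 45 minutes at room temperature.

Merely diluting to 0.5 M could leave PIPLC inactive. After that dilution I will separate at 37°C, discard the aqueous layer, and bring the 50 µL detergent phase to 600 µL, leaving about 0.04 M. Then I can digest with and without enzyme, separate again, and look for enzyme-dependent loss from detergent. Wild type must shift too.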